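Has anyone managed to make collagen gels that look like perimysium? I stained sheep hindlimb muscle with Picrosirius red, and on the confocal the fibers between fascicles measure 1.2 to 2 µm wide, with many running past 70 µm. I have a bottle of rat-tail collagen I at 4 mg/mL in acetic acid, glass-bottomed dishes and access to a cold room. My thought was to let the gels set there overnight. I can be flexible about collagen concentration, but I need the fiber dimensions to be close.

Widths above 1 µm together with lengths beyond 60 µm mean you need large bundles, and the cold room probably won't get you there. Setting at 4 °C helps somewhat, but you should get longer, thicker fibers at 37 °C by including **8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy**.

It sounds backward if you expect a crowder to seed lots of tiny fibrils, but this much crowding favors bundles. Just don't grab whichever PEG is on the shelf. At that occupancy, 35–300 kDa makes middling fibers and 1000 kDa makes short ones, with only PEG-free gels being finer. Viscosity may be the reason.

1. Run your muscle images through ridge detection and save the settings.
2. Find the final PEG level using mg/mL = occupancy × molar mass / (2.52 × hydrodynamic radius³), with the radius in nm. For you, that is 1 × 8000 / (2.52 × 2.5³), or about 200. The radius is an assumption, so make dishes a bit higher and lower too.
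3. Make the PEG up in PBS at double strength, which is 400 mg/mL for the middle dish.
4. On ice, neutralize and dilute your collagen to pH 7.5 and 2.25 mg/mL.
5. Mix the two 1:1, cast, and give the dishes an hour at 37 °C. Any cells you want embedded go in before gelation.
6. Wash out the free PEG with two changes of PBS, then add medium.
7. Take confocal reflectance images and apply your saved analysis. Use a wide field so that long fibers aren't clipped, and distrust widths near the resolution limit. If you overshoot, go up in PEG size while keeping occupancy fixed.

Don't skip the imaging, as this is all based on one lab's system, and it won't necessarily give you muscle's alignment or density. For cell work, add a fine-fibered control with 400 Da PEG at the same osmotic pressure. Check stiffness too, and expect the bundled gels to be several times firmer.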